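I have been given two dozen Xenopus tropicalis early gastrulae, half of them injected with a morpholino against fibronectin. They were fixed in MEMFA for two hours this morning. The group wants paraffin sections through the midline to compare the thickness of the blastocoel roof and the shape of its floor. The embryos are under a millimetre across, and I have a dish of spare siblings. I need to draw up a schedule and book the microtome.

Their size tempts me to allow half an hour in xylene, since long exposure is supposed to make tissue brittle. But these embryos are packed with yolk, and yolky early Xenopus stages reportedly cut better after overnight clearing. Perhaps yolk releases alcohol slowly, and whatever remains keeps the wax out. That explanation is untested, but I cannot measure a blastocoel floor that has fallen out of the section.

Today they go into 70% ethanol for 24 hours. Tomorrow they get an hour of absolute ethanol, an hour of absolute isopropanol, and then **12–16 hours in pure xylene**, starting in the evening at room temperature. The next morning I will infiltrate with paraffin for one hour at 65°C, embed, and cut at 8–10 μm. So I need the microtome in two days.

This timing rests on one laboratory's qualitative experience, so the siblings go first while the rest wait in 70% ethanol. If their centres are soft, I will suspect incomplete dehydration, clearing or infiltration before I consider less xylene.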